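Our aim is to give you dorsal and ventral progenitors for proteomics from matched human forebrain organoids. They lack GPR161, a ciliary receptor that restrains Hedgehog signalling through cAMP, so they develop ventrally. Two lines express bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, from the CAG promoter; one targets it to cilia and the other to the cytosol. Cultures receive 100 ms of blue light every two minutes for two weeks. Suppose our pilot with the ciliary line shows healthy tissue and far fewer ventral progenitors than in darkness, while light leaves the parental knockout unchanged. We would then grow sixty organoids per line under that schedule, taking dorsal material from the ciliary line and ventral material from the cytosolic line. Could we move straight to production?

The proteomes will be labelled dorsal and ventral according to which line they came from, so both labels need support. The pilot would show that illuminating the ciliary line suppresses ventral fate. It would say nothing about whether the cytosolic line stays ventral under the same light.

Light damage looks unlikely. A 100 ms pulse every two minutes means illumination for less than a thousandth of the time, the tissue is healthy, and the parental knockout is unchanged. Dark activity is not much of a worry either, since the ciliary line still makes ventral progenitors in darkness. Poor light penetration or patchy expression could leave ventral pockets, but the large shift in the pilot suggests that enough cells respond.

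The cytosolic line is different, because we are assuming that its cAMP will not reach the Hedgehog machinery. The ciliary base restricts proteins, but cAMP is small enough to pass. Even with buffered diffusion of ten square micrometres per second, it travels a few micrometres in about a second, while bPAC remains active for seconds after each flash. Phosphodiesterases can keep modest signals local, but CAG drives strong expression, and a cell body full of enzyme could overwhelm them and supply the tiny ciliary volume. Protein kinase A at or outside the ciliary base can also promote GLI3 repressor formation, downstream of the missing GPR161. Across roughly ten thousand pulses, that could push the cytosolic organoids dorsally too. We would then be comparing two largely dorsal samples, with sixty organoids spent on the wrong material.

We should not move straight to production with that allocation. Dorsalisation of the cytosolic line is uncertain, but plausible enough that we should not depend on its absence. Instead, let us grow the ciliary line for both arms, illuminated for dorsal material and dark for ventral, which uses the conditions already piloted and removes differences between lines. Before proteomics, we should confirm identity in a few organoids from each arm with PAX6 and NKX2.1.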